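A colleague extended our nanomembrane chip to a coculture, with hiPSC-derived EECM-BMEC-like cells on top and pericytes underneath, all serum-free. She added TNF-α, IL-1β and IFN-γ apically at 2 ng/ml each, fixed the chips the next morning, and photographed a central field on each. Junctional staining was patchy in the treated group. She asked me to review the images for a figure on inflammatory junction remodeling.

These images cannot yet distinguish remodeling from lost endothelium. Her dose is forty times the 50 pg/ml at which these cells can start disappearing. About 25 pg/ml each is enough to disrupt most barriers, and about 10 is enough to activate. Pericytes should not be relied on to protect the barrier.

I advised repeating the overnight treatment at 0, 1, 10, 25, 50 and 100 pg/ml. She should look over the whole membrane in phase contrast before fixation and note gaps smaller or larger than a cell, taking care not to mistake underlying pericytes for endothelial cover. She should then measure an hour's lucifer yellow passage, corrected using coated cell-free chips, and report any cultures too injured to run. Endothelial nuclear counts and ICAM-1 relative to same-day controls will show whether the cells are both present and activated.

Only then should she interpret junctions, probably at 10 pg/ml for activation and 25 for breakdown. Evidence for those values is limited to one line and platform, so her own series takes precedence.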